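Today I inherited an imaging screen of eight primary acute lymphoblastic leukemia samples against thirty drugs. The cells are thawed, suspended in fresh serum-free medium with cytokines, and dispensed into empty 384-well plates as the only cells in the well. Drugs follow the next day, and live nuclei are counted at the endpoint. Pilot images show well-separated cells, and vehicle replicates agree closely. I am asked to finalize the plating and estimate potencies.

Does the fresh medium matter here? It does when primary leukemia cells are added onto a stromal monolayer, which can detach and form clumps that spoil image counts. In that setting I would suspend them in stroma-conditioned medium. These cells go into empty wells, however, so there is no feeder layer to lose and no reason to condition anything. I will keep the fresh medium with cytokines, check vehicle viability and segmentation as usual, normalize live counts to each sample's vehicle wells, and fit the dose-response curves.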